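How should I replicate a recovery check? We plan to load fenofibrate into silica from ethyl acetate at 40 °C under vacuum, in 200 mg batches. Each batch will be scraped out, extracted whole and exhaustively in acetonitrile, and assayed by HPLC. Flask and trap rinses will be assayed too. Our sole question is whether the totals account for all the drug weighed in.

Best answer: Drying a solution onto a carrier in the cold can leave crystals, probably because saturation comes before uptake. With fenofibrate, that means slower release than after atmospheric boiling. To mislead you, though, it needs a measurement that responds to solid form.

Yours dissolves everything. Crystalline and adsorbed drug give the same HPLC peak, and with whole batches and rinses counted, it makes no difference where any crystals end up.

Keep your evaporation at 40 °C under vacuum. Start with three independently weighed batches, inject each extract twice, and report the mean and spread of total recovery, counting batches as your replicates.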